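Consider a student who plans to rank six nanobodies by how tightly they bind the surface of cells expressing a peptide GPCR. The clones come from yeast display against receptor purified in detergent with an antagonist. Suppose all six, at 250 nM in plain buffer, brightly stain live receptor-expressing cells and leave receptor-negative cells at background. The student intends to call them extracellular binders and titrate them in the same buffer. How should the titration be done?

An ordinary titration in buffer is appropriate. Extra ligand conditions matter when a clone fails to stain, because some nanobodies, as is known for the angiotensin II type 1 receptor, bind the outer face only with a particular antagonist present. These six already stain intact cells specifically, which establishes their face without further tests.

Prepare a threefold dilution series of each clone, starting near 1 µM, and include a well without nanobody. Incubate equal numbers of cells at 4 °C to limit internalization, allowing enough time for the signal to stop changing. Keep nanobody in excess over receptor even in the most dilute wells. Wash and detect all samples identically, gate on live cells with comparable receptor expression, and subtract the receptor-negative signal at each concentration.

Fit the result to signal = Bmax × N / (K + N), where N is nanobody concentration, Bmax is the plateau and K is the apparent dissociation constant. Extend any series that does not level off. Record all six as extracellular and rank them by K, with the lowest value first.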